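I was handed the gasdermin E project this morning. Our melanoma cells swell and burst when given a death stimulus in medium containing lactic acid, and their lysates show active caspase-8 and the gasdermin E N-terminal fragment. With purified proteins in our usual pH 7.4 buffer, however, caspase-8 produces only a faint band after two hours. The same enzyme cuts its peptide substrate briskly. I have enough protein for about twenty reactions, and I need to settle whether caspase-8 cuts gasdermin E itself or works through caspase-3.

The lactic acid is what stands out, because it can acidify the cytosol. Caspase-8 cuts gasdermin E weakly in standard buffer but markedly better at pH 6.5. A dose series at 7.4 could use up my protein under the wrong conditions, and the peptide control would never warn me. I will vary pH first.

I need 25 mM MES, 25 mM HEPES, 100 mM NaCl, 0.1% CHAPS, 10% sucrose and 10 mM fresh DTT, adjusted at 37 °C to pH 7.4, 7.0 and 6.5. I must check that the protein stocks do not shift those values.

Each pH gets 2 µM gasdermin E with and without 100 nM caspase-8, sampled at 0, 30 and 120 minutes. At 6.5, I will add a caspase-inhibitor tube and a D270A substrate tube, neither of which should yield the fragment. At both extremes, I will run caspase-8 on a known substrate and caspase-3 on gasdermin E, to see whether any effect belongs to my pair. That makes twelve reactions.

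From one gel I can read the fraction cleaved, f. With substrate well below Km, kcat/Km is roughly −ln(1 − f)/(E × t), for active enzyme concentration E and time t. If everything stays weak, I will try more enzyme or dimer-stabilizing salts.

Then come the cells. I will measure their internal pH during treatment and match my buffer to it. Both caspases cut at Asp270, so I need separate knockdowns, especially as caspase-8 appears to bypass caspase-3 in acidified cells. I will counter acidification with about 5 mM ammonium chloride, and check that hydrochloric acid mimics lactic acid while sodium lactate does not. Acid may also boost upstream activation, so only my purified reactions isolate cleavage.

The evidence for this acid preference is thin and its mechanism is unknown. I will rely on my own controls and attach a pH to each conclusion.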